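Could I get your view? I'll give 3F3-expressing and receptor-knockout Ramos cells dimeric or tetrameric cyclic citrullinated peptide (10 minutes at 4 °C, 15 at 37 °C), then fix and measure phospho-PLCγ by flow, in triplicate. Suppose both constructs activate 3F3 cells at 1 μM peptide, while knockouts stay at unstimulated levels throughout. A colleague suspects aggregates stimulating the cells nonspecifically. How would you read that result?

PLCγ phosphorylation in Ramos cells follows quickly when B cell receptors are clustered and Lyn, Syk and Btk are engaged. A peptide dimer or tetramer can bring that about by bridging receptors that recognise it. Your cold step lets it bind, and warming lets the signal develop.

My worry was that aggregates might bypass that recognition, perhaps by sticking to membranes or engaging other surface proteins. But if that were happening, the knockouts should respond too. They get the same preparations, at the same concentration and for the same time, and they stay at baseline. To rescue my idea, I would need aggregates that trigger the B cell receptor itself regardless of its specificity. That is a stretch for small, soluble peptide constructs at 1 μM, when the cells carry a receptor known to bind the citrullinated epitope.

Could some aggregated material be present anyway? It could, but if it acts by binding 3F3, that is still antigen recognition. It would bear on a precise claim about the minimum valency required, which is a finer question than whether this activation is nonspecific.

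So I would drop my objection. I read the result as both the dimer and the tetramer triggering receptor-dependent signalling in 3F3 cells at 1 μM, as expected from antigen-driven cross-linking. The flat knockout response is the evidence for that, so show it beside the 3F3 data.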